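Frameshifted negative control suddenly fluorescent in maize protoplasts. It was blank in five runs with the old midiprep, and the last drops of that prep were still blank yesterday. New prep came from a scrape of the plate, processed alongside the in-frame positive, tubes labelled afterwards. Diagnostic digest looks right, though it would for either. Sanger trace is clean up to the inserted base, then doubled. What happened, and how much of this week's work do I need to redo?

Your new prep is almost certainly a mixture of frameshifted and in-frame plasmid. Two templates differing by one base give exactly that trace, and the old prep staying blank clears the protoplasts and imaging. A simple label swap would have given a clean trace. Either the scrape collected in-frame colonies, especially likely if this was the original mutagenesis plate, or some positive got in during the parallel preps.

Retransform from the old prep, rinsing the tube with 10 µl of water or TE if it is empty. Failing that, retransform a little diluted new prep and sequence six to eight colonies. Grow the midiprep from one verified colony, on its own and in prelabelled tubes, then sequence the final DNA and save a glycerol stock. Sequence the new positive too, since mixing could have gone both ways.

Redo only the experiments that relied on the new negative to set background, draw gates or show that signal depends on reading frame. Don't try to subtract the contamination. Comparisons among independently prepared constructs should stand if you have a mock transfection for background, though I would repeat any key result with the clean control. If the positive is also mixed, repeat anything normalized to it and check other preps from that session. Your five earlier runs are fine.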